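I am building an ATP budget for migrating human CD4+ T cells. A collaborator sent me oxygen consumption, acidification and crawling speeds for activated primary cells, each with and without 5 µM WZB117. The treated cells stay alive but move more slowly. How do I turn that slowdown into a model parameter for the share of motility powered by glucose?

Your 5 µM dose lies where WZB117 can impair respiration in these cells. That starts around 1 µM, whereas stopping glycolysis takes roughly 100 µM, so your parameter could overstate glucose's contribution. Findings vary among laboratories, so request a 1–100 µM titration before fitting. It should measure oxygen consumption in glucose-free medium with glutamine, then acidification after glucose addition. Use only a dose that strongly suppresses glycolysis while respiration and viability match vehicle. Probably none will, in which case estimate the parameter from speeds during glucose withdrawal and add-back.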